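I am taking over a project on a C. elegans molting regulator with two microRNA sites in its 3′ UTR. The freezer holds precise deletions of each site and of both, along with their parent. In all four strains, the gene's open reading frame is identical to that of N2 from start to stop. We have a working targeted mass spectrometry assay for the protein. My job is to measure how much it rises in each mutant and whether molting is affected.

Is there any reason not to measure abundance and phenotype in the same strains? There would be if these deletions had been made in a tagged knock-in. A fusion can support normal growth at normal abundance and still be too weak to cause a defect when overproduced. I would then need matching edits in untagged worms for scoring. Here the reading frame is wild type, and mass spectrometry detects the native protein. There is no tag to interfere, so I will use these four strains for both jobs.

1. I will thaw them together and confirm the deletions. The single and double mutants let me test redundancy, and the rest of the UTR is intact, so its positive elements should be preserved.

2. I will pilot 15°C, 20°C and 25°C before settling on scoring conditions, since the strength of a defect can depend on temperature.

3. I will collect independent batches of larvae matched by developmental stage. For each mutant, fold derepression will be its normalized, background-subtracted protein signal divided by that of the parent. RT-qPCR on the same batches will show whether mRNA changes too.

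4. I will score molting blind to genotype, with the parent alongside. A graded scale running from normal through delayed to trapped in cuticle should catch mild effects.

5. If a deletion looks normal, I will remove a parallel repressor, provided one is known, and compare the combination with that repressor mutant alone before calling the site dispensable. Should the combination be lethal, I will maintain it with a rescuing array and score progeny that lose the array.

If protein rises and molting stays normal, I can report that molting tolerates that increase under the conditions tested. I can start thawing today.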